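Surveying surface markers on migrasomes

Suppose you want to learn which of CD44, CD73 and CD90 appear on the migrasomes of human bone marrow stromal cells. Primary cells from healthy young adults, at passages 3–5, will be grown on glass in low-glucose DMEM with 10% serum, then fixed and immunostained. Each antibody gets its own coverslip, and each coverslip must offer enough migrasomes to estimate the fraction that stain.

The survey depends on having many migrasomes to score, so choose the coating first. Fibronectin is customary, but at 24 hours these cells carry more migrasomes each on poly-L-lysine than on fibronectin, laminins, collagen IV or bare glass. Fibronectin remains the choice for migration trails and for chemoattraction or uptake assays. Include it in your first run, both to compare counts and as a positive control for the migrasome marker TSPAN4. Unless poly-L-lysine fails to give the higher count, coat with it at 5 µg/cm², fix at about 24 hours, and apply your antibodies.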